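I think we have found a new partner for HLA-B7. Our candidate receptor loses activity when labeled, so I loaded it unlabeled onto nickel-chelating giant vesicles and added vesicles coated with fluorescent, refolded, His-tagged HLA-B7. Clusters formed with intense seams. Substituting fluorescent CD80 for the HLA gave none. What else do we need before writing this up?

You need HLA-B7 vesicles without the candidate, at unchanged loading. Refolded, labeled class I can produce such seams unassisted, whereas CD80 does not, so your result could occur with no new partner at all.

Subtract background, then divide each seam's mean intensity by the sum of both vesicles' free-membrane means. Values above 1 for HLA-B7 alone point to self-binding. Next, identify candidate vesicles with a lipid dye and score their contacts with HLA vesicles separately. Base your claim on those contacts, judged against HLA-B7 alone in at least three preparations.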